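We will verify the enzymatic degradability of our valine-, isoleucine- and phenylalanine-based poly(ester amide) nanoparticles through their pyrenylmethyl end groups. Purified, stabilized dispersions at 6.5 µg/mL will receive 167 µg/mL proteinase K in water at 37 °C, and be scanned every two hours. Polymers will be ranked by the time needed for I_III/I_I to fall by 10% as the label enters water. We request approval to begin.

The concentrations are suitable, but the criterion fixes the direction of change before the starting state has been measured. A sensor of local conditions can only register a move from nonpolar to polar surroundings if it begins in nonpolar ones. Otherwise, a test that waits for that move can score a real reaction as no reaction.

That is what I expect here. The intact particles give about 0.61, already close to free pyrene in water at 0.63, perhaps because the backbone is polar, holds water or leaves the labels at the surface. The ratio will not fall 10% below that, and three degradable polymers would be reported as resistant.

Please rewrite the criterion around an increase. Degradation takes the ratio to 0.67–0.69, and with this enzyme it can afterwards decline to about 0.65. Measure I(387)/I(376) for each intact dispersion, and establish its response with a control hydrolysed in 2 mM NaOH for 24 hours at 37 °C. Count a rise from baseline as degradation if enzyme-free samples lack it. Scan every few minutes at first, because the valine polymer can peak within your first interval, and continue until the curves level off. Rank by time to the peak, without describing that time as complete degradation.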